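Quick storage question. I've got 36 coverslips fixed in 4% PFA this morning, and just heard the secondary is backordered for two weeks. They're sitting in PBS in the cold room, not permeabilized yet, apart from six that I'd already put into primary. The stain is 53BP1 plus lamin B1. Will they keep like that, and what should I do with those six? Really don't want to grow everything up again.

Yes, they should keep, and there's no need to regrow anything. Both 53BP1 and lamin B1 generally stain well after two weeks in cold PBS. The main risks are drying out and microbial growth.

For the 30 unstained coverslips:

1. Replace the buffer with PBS containing 0.02 to 0.05% sodium azide, about 1 mL per well in a 24-well plate or 3 mL in a six-well. If you have no azide, use sterile PBS and change it every few days.
2. Seal the plates with Parafilm and keep them level in a closed box with damp tissue at 4 °C, somewhere they can't freeze. Check the liquid weekly.
3. Leave permeabilization and blocking until staining day.

For the six in primary:

1. Finish the normal incubation, up to overnight at 4 °C, then wash three times for five minutes in PBS. Two weeks in antibody can raise the background.
2. Try to borrow a secondary, which is the best option. Six coverslips on 50 microliter drops at 1:500 need less than a microliter of stock. Any cross-adsorbed one against the right host will do, provided its color suits your other channel. Then mount them and store them cold and dark.
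3. If you can't find any, post-fix in 2% PFA for 10 minutes to hold the primaries in place. Quench with 100 mM glycine in PBS for five minutes, wash, and store them with the others. Block again before adding the secondary.

When the order arrives, stain one coverslip from each stored group first. Look for a crisp lamin rim and nuclear 53BP1, with clear foci in a damaged sample. If the one already given primary is weak, repeat the primary on the other five.

Mark those six and treat them as a separate staining batch, since different handling can shift intensity and focus detection. If they make up an entire condition, take extra care comparing them with the rest.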